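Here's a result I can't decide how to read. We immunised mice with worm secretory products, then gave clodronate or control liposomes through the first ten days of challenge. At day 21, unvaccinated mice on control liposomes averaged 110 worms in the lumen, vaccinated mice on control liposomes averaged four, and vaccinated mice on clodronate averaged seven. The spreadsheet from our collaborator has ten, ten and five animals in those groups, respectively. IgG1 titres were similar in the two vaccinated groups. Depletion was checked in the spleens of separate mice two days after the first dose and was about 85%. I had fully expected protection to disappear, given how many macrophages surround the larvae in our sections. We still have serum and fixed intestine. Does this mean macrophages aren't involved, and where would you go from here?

No, you can't rule macrophages out. Protection barely changed (96% versus 94%, both against undepleted controls), but depletion in the spleen at day two says little about the cells around the larvae. I see three explanations, likeliest first.

1. The relevant macrophages survived or were replaced. Liposomes reach the gut wall poorly, and granulomas keep recruiting monocytes. Anti-CSF1R may work better, once validated locally. CCR2 blockade tests only recruited cells.
2. Protection has enough reserve to withstand depletion. Antibody may neutralise the secretory products or recruit other cells, and a weaker vaccine dose could expose a macrophage contribution.
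3. Macrophages recovered and acted after dosing stopped. Earlier worm counts would reveal this as delayed clearance.

First, ask your collaborator why the clodronate group has only five mice. That may have been planned, but assuming this is Heligmosomoides, larvae break out of the gut wall around days seven to nine, and depleted mice can bleed fatally even when vaccinated. If ten started, the survivors could be the least depleted, so get death dates and necropsy notes, and report survival beside burden. Get the individual counts too, since one mouse could explain seven versus four.

Next, stain your intestine for F4/80 or CD68 and arginase 1, remembering that eosinophils also express F4/80. Plentiful macrophages during dosing would show that depletion failed, but day 21 tissue can't distinguish that from repopulation. Count trapped larvae as well, because an empty lumen needn't mean dead worms.

The most decisive step is a pilot with three or four vaccinated, challenged mice per treatment and time point, measuring intestinal macrophages by histology and flow cytometry. Sample on days four and six, while larvae are in the wall. Losses are hard to predict, so also follow a few depleted mice (vaccinated, unvaccinated and uninfected) through day ten with agreed humane endpoints, checking weight, pallor and faecal blood.

Once depletion works and is tolerated, repeat with eight to ten per group, counting worms around days 10 and 21. Add the missing unvaccinated, depleted group, since depletion may itself change worm establishment. If it bleeds in the pilot, count its larvae on day five or six alongside matched controls, and make the two vaccinated groups your main late comparison. If protection survives good local depletion with few losses, macrophages are probably dispensable.

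If you can't deplete them, transfer your serum, volume permitting, into wild-type and Fc receptor gamma chain knockout mice, with naive serum controls. Protection in both would favour neutralisation over Fc receptor-mediated killing.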